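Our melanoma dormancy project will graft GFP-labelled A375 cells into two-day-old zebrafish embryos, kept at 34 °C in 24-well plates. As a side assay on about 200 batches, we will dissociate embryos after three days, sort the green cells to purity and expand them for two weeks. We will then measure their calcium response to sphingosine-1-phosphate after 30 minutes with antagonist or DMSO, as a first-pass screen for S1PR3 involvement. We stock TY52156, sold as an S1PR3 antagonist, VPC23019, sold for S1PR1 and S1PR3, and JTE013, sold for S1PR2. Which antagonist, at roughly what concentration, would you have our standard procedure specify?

What we need from the compound depends on which cells actually reach the calcium assay. They will have spent three days in a fish at 34 °C, but they are human cells, sorted to purity and then grown for two weeks. Activity at zebrafish receptors is therefore beside the point, and any receptors clipped during dissociation will long since have been replaced. Expansion may erase a dormant state, though that limits every antagonist equally, and we are only asking for a first indication of receptor involvement in the recovered cells.

Within a batch, the antagonist and DMSO wells share that entire history and part ways only for the last 30 minutes. That leaves the pharmacology to decide it. JTE013 is aimed at S1PR2, so it addresses the wrong receptor. VPC23019 blocks S1PR3, but is more potent at S1PR1, so an effective dose would inhibit both and blur the assignment. TY52156 preferentially blocks S1PR3, whose coupling to Gq makes calcium release a suitably direct readout.

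Its affinity is around a tenth of a micromolar, so a few micromolar should compete well against an ordinary submaximal dose of sphingosine-1-phosphate, and half an hour should be enough to equilibrate. Going to tens of micromolar would gain little while inviting nonspecific effects. Could an off-target action lower calcium signals across all 200 batches without DMSO revealing it? In principle it could, as with any single inhibitor, but the exposure is brief, the dose moderate, and nothing in this setup points to such an effect. That uncertainty would matter for a definitive receptor assignment and is acceptable in a screen.

We should specify TY52156 at about 3 µM for the 30-minute preincubation, against matched DMSO as planned. We can be confident it is the best of our three for this first pass, and reasonably sure that concentration is sufficient.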